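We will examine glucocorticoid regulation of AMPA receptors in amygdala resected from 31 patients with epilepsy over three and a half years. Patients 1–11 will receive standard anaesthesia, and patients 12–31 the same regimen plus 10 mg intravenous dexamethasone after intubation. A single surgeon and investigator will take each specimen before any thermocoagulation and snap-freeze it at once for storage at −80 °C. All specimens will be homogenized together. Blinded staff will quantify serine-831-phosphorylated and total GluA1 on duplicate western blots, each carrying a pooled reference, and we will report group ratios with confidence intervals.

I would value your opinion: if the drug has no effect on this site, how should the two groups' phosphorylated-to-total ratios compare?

Let's draw the timeline, because treatment follows calendar order. At roughly nine patients a year, we collect the controls in the first fifteen months. By homogenization they will have spent about 2.9 years in the freezer on average, against about 1.1 years for the dexamethasone group. If serine 831 lost phosphate in storage while total GluA1 survived, an inactive drug would appear to raise phosphorylation.

How fast would that loss have to be? To create a 20% difference across the 1.8-year gap, we need to lose roughly 10% a year. Phosphatases can act within minutes in warm tissue, but in intact tissue at −80 °C, most water is ice and molecular movement is severely restricted. With no thawing and no stored lysates, we should be well below that rate.

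Now let's put the fast clock beside the slow one. A few minutes of ischaemia or heating could matter more than those years in the freezer. However, we sample before thermocoagulation and freeze at once, with the same two people throughout. Differences in dissection, anaesthetic depth and recent seizures will add scatter, but they would have to shift systematically between the early and late patients to separate the groups. Sequential allocation cannot exclude that, although nothing in this fixed procedure suggests it. Homogenizing in one session and using a pooled reference also keeps calendar drift out of the assay.

So, if dexamethasone has no effect on this site, we expect about the same phosphorylated-to-total ratio in both groups, with a treated-to-control ratio near 1 and a confidence interval that will usually include 1. If variation between patients is roughly 30%, groups of 11 and 20 give a 95% interval of roughly 0.8 to 1.25 around an observed ratio of 1.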